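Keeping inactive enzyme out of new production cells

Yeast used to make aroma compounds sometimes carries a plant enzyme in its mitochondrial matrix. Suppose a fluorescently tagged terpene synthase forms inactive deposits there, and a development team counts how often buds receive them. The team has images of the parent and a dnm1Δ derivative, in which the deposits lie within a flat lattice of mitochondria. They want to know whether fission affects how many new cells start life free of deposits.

The lattice holding the deposits is a mitochondrial net, produced when fusion proceeds without fission. Matrix aggregates cluster preferentially in such nets. The derivative may therefore yield plenty of clean buds even if fission normally helps to keep them clean. Expressing deposits per unit of inherited mitochondrion leaves the problem intact, since the net holds more than its share.

The informative strain is dnm1Δ fzo1Δ, in which fission is absent and mitochondria remain tubes. Deposits may still meet by moving along the matrix. To examine that route, also construct dnm1Δ mgm1Δ, which is tubular but thought to lack matrix continuity. Start both from a DNM1 deletion, because eliminating fusion first brings fragmentation and loss of the mitochondrial genome. Where possible, introduce the tagged enzyme last, under an inducible promoter. Keep the parent as the reference and the single mutant to show the influence of nets.

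Begin by filming a mitochondrial label at about six frames per minute to establish that the double mutants have undividing tubules. Express the enzyme for around 90 minutes, aiming for several deposits per cell. Over at least the next 90 minutes, record their number, their average distance from their common center, and the shape of the surrounding mitochondrion. Count buds receiving any deposit in 150–300 cells of each strain, and also compare cells that began with equal numbers. Finally, divide the squared spacing by twice the deposits' diffusion coefficient, measured relative to the mitochondrion, to estimate how long unaided encounters would take.

If the tubular mutants gather deposits more slowly and pass them on more often, remodeling probably helps produce clean cells. Fission cannot be singled out, because fusion is also gone, and Mgm1 has a further role in cristae. This behavior is known from only one model protein in one background, so the team's own movies must establish whether the synthase follows it.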